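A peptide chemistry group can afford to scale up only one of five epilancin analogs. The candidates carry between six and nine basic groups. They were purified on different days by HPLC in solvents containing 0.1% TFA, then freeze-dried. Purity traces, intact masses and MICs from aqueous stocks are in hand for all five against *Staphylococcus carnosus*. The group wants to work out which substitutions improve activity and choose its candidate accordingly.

Most people would rank the existing MICs, but consider how those arose. Basic groups leave the column paired with trifluoroacetate. Drying removes only free acid. Retained trifluoroacetate can depress apparent potency without itself affecting bacteria. Each MIC may therefore reflect both structure and counterion, which mass correction cannot separate.

Protonating trifluoroacetate makes it volatile. It follows that you should lyophilize every analog identically from 2 mm-free, dilute acid, specifically 2 mM HCl, at least three times, then dissolve in water, quantify, reassay and rank. Evidence beyond epilancin 15X is lacking, so compare both salts at matched molarity.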